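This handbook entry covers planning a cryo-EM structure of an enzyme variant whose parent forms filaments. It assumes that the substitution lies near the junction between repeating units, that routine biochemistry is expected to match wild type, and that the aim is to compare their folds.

1. Image both proteins by cryo-EM, matching buffer, concentration and collection conditions. Biochemistry can mislead: normal-looking cystathionine beta-synthase P422L lacks filaments on ligand-free grids, in my view through looser contacts.
2. Screen with and without ligand, which can change assembly.
3. If only wild type forms filaments, try blob-picking free units, since tracing misses them.
4. Box at 1.5–2 times the unit's longest axis for margin, and add a larger pick to catch pairs.
5. Process these particles without helical symmetry, reserving tracing for samples that show filaments.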